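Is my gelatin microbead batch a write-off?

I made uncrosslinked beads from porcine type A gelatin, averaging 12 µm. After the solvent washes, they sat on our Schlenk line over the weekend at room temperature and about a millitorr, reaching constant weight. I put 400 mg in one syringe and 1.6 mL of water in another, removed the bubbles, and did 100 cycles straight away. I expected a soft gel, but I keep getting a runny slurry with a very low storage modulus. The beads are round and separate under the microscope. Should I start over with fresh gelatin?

Keep the batch. The likely trouble is the weekend on the Schlenk line, and new gelatin dried that way would probably disappoint you too. High vacuum makes these beads slower to take up water, even with no heating. The gel forms when shear sticks hydrated surfaces together, and your mixing is over in less than two minutes, probably before many beads are ready. Constant weight cannot reveal this.

You can test and rescue what you have as follows.

1. Pipette 20 µL of water onto a little powder. Fast-wetting beads swallow it in about a second, while several seconds suggests a hydration delay.
2. Set up six samples with your usual amounts. Mix three at once, and leave the other three in their water for 60 minutes before mixing.
3. Give them all 100 back-and-forth cycles at one per second and 25 °C.
4. Measure each immediately between parallel plates at 25 °C, 1 Hz and 0.5% strain. For beads of your size without air, expect a storage modulus on the order of 100 Pa.
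5. If the rested samples recover, hydration was the limit. Keep the hour's rest for this batch, and make it your default for anything dried under vacuum.

Be strict about the other variables. Doubling the cycles can take the modulus into kilopascals, and trapping as much air as water raises it around tenfold. Larger beads give much softer gels, so draw all samples from the same powder.

The lasting fix is to dry differently. Lay the next washed batch in a thin layer somewhere ventilated for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Check that the weight has settled, cap it without any time on the line, and repeat the droplet check.

The molecular reason for the slower wetting is unsettled, and the evidence covers just one gelatin. If you prefer a milder vacuum, a freeze-dryer or storage over desiccant, run the droplet and resting checks before trusting it.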